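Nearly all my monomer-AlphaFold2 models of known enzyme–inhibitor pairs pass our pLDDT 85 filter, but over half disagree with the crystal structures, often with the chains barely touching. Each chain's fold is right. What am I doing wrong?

You're filtering on the wrong quantity. pLDDT measures local confidence, so two well-folded chains can average above 85 even when their relative placement is a guess. Barely touching chains usually mean AlphaFold found no interface.

Rescore by interface energy, which exposes such sparse contacts and can beat even interface confidence for monomer-weight models with unpaired alignments. Remove clashes with Rosetta FastRelax (backbone and side chains constrained, ramping off), then run InterfaceAnalyzer with REF15. Start with a cross-interface energy cutoff of about −16 Rosetta units or lower. Support comes from pDockQ above 0.23 (0.5 is stricter) and, with pTM models, interchain PAE below roughly 10 Å. Energy doesn't win everywhere, so plot these against DockQ from your crystal structures to choose your own score and threshold.

That removes bad models, but to get more good ones, rerun with AlphaFold-Multimer v3, using five models, several seeds and up to 20 recycles. Favour ipTM above 0.8, and inspect those between 0.6 and 0.8. Your structures may be in its training set, so success here could overstate performance on new pairs.

If you must keep monomer weights, use paired plus unpaired alignments and a residue index gap of 200 between chains. Check whether the failures are mostly cross-species pairs, since these offer little coevolutionary signal. Also use mature sequences, because a propeptide can occupy the inhibitor's site. For stubborn cases, try HADDOCK with active-site restraints, as your individual folds are already right.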